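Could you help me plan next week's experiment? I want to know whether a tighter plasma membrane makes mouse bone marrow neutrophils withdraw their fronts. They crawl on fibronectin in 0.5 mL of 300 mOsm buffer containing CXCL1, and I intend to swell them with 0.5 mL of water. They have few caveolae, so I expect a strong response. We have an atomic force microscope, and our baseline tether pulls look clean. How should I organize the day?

Your equal volume of water only halves the osmolarity, and neutrophil-like cells can absorb that much. Stimulated HL-60 cells can keep both tether force and polarity at 140 mOsm, whereas at 70 mOsm tension rises and polarity collapses. Having few caveolae does not imply weak buffering. The evidence is limited and results differ between labs, so find the effective dose in your mouse cells first.

1. Prepare separate dishes for 150, 100 and 75 mOsm, plus an isotonic control. The water needed is V(C₀/C − 1), where V is the starting volume, C₀ the starting osmolarity and C the target. You will need 0.5, 1.0 and 1.5 mL, respectively. Include CXCL1 in every addition to keep its concentration constant.
2. Image each dose before using the cantilever. Surviving leading edges suggest that the cells are still compensating.
3. In fresh dishes, measure the same cells before and about five minutes after dilution. Touch each with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm, and hold. The step at breakage is the static tether force, F.
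4. Discard traces with several steps, which indicate several tethers. Also discard tethers lasting over 15 seconds, because actin polymerizes inside them.
5. Calculate apparent tension as T = F²/(8π²B), assuming a constant bending rigidity B of about 2.7 × 10⁻¹⁹ J.
6. Adopt the mildest dilution that reproducibly raises force within cells. A flat reading at five minutes leaves small or earlier increases possible.
7. Check that this dose displaces WAVE2 from the membrane and raises Akt S473 phosphorylation, as expected in HL-60 cells.
8. Because severe dilution has other effects, confirm any front withdrawal by stretching the substrate. Start with 40% radial stretch, and use cells plated on a pre-stretched substrate as the control.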